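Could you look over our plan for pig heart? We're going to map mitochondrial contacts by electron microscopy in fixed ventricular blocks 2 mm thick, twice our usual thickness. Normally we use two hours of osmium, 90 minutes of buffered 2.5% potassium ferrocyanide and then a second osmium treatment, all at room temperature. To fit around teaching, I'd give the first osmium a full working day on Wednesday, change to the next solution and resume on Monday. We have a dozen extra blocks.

The part I would change is the Wednesday-to-Monday soak. In osmium-stained brain, ferrocyanide draws osmium out from the surface inward, and a soak of that length can disintegrate the tissue. Whether heart loses as much has not been established, so use your extra blocks to set this time before committing the rest.

I wouldn't just return to 90 minutes, either. That can leave 2 mm brain blocks unevenly stained, whereas 17–22 hours at room temperature, with more osmium afterward, can give strong, uniform contrast. Some metal loss is compatible with good images, and there is no established 12-hour ceiling.

Here is what I would do.

1. Estimate the first osmium bath from t₂ ≈ t₁(x₂/x₁)², where t is time and x is penetration depth. Twice the depth turns your two hours into about eight, so your working day is reasonable. Don't carry that factor over to ferrocyanide automatically.
2. Assign full-sized spare blocks to 1.5, 6, 12, 18 and 24 hours of ferrocyanide. You have enough for two at each time. Hold concentration, buffer, rinses and temperature constant.
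3. Take every block through the second osmium treatment and on into resin. The decision must rest on finished samples.
4. Cut to the middle of each block and image its rim and centre with the same microscope settings. Look for intact tissue and distinct mitochondrial membranes.
5. Where the centre is faint, make sure the first osmium reached it, then try more time in ferrocyanide. Where the rim is pale or damaged, review the second osmium treatment, then try less time in ferrocyanide.
6. Keep a duration that serves both locations. If there isn't one, move to another protocol.

Should teaching leave no room for this, trim the tissue to fit a validated protocol and use it unchanged. Otherwise, run the spares first and arrange your week around the duration you select.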